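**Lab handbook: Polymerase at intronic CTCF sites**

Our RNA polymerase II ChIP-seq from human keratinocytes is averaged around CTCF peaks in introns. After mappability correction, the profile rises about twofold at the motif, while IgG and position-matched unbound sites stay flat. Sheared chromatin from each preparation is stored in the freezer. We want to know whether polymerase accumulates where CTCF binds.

1. Sequence matched input and profile it at both site sets. Input alone can rise two- to threefold despite mappability correction and flat controls.
2. Compare ChIP reads per input read between sets, using Fisher's exact test on each bin's counts. Equal ratios mean no detectable enrichment beyond input.
3. If the CTCF ratio is higher, look for an input dip, which can inflate it.
4. Confirm any excess independently, or show that it disappears with the same antibody in knockout or untagged cells. Active promoters and highly transcribed genes can exceed input without occupancy.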